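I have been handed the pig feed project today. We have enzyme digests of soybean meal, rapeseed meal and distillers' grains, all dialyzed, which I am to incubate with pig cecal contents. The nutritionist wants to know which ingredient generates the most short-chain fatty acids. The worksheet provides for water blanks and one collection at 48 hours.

One collection will not tell me what was generated. These ingredients may bring acids through dialysis, and the blanks would miss that contribution. I could end up calling an acid a product when it had been falling all along.

I do not know whether these feeds retain much, so I will check each one. I will sample every bottle at inoculation, centrifuge immediately and freeze the supernatant. For each acid, I will report the starting level and the net effect, calculated as (feed at 48 hours − feed at zero) − (blank at 48 hours − blank at zero).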